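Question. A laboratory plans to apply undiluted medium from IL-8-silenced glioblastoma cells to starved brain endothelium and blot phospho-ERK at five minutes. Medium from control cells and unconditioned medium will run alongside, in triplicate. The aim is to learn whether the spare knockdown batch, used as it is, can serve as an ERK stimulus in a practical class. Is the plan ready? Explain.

Model answer. A depleted preparation is being judged at one high dose. Where the remainder can still drive a maximal response, a large loss escapes notice. Thus sharply reducing a concentrated reagent may barely slow its modification of a channel pore, probably because exposure of the site limits the rate. In tumour medium, probable saturation by residual IL-8 and other factors can make IL-8 appear dispensable.

That error, however, requires an inference about IL-8's contribution. This laboratory asks only whether the batch works at the strength the class will use, and a saturated response would answer that correctly.

The plan is ready. Apply the media undiluted, lyse at five minutes, and accept the batch if it consistently raises phospho-ERK well above the level with unconditioned medium.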